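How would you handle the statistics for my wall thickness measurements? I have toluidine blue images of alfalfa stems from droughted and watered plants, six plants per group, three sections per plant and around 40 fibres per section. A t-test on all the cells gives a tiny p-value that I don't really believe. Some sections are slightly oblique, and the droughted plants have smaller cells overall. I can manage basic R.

Your doubt is justified, because the plant is the replicate and you have six per group. Average the fibres within each section, then the sections within each plant, and run `t.test(thickness ~ treatment, data = plant_means)`.

- Oblique cuts inflate thickness, so measure walls across the cell's short axis and exclude badly oblique sections, ideally blind to treatment.
- Smaller cells may have thinner walls anyway, so also analyse thickness relative to cell diameter, and report both.
- For unequal counts or size adjustment, load lmerTest and use `lmer(thickness ~ treatment + (1|plant/section), data = fibres)`, with unique plant IDs and diameter added if wanted.

Plot the twelve plant means and report the difference with its 95% confidence interval.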